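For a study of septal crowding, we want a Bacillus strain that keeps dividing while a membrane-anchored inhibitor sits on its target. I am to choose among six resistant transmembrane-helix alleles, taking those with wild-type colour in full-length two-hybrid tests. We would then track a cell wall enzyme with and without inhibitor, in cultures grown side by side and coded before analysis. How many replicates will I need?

Observer bias is handled by the coding. But any replicate calculation assumes that the treatment is really delivered, and ours would be certified only by an indirect test. A test like that can remain positive after a protein has stopped reaching its destination. Why is unknown, and I can't say how common it is from the one pair where it is established. If our chosen allele recruits nothing, I'd be comparing two sets of inhibitor-free septa and concluding, ever more precisely, that crowding has no effect.

Resistance changes in this helix can remove recruitment and leave full-length colour untouched, so I must qualify the strains before counting replicates. With each allele at the native locus, I'll score fluorescent inhibitor at separately marked rings and check for equal amounts of intact fusion. If a stable segment localizes on its own, I'll also compare its two-hybrid binding across the six targets. Only an allele that retains ring occupancy and segment binding will go into a tracking pilot, whose variation between cultures will set the replicate number.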